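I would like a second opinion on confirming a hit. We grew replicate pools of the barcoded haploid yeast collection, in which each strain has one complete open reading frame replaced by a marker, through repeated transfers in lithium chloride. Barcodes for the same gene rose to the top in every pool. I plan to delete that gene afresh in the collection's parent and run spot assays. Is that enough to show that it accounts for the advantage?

Barcode enrichment arises when a strain already in the pool outgrows its neighbors. In your pools, that strain was made by removing a whole coding sequence, so a fresh deletion recreates the selected allele and is the right test.

Deletion becomes a doubtful stand-in when selection yields lost starts, premature stops or frameshifts, which may leave residual or altered function. Your strain has no coding sequence left at that locus, so proceed as planned.

Make the same replacement in the parent, confirm both junctions by PCR and keep several independent transformants. Spot tenfold dilutions of these, the parent and the collection strain on medium with the lithium concentration used for selection, and on medium without lithium.

If the new deletions match the collection strain and outgrow the parent on lithium, the deletion is sufficient for resistance. If only the collection strain is resistant, suspect a second mutation in that stock, which all your pools would have shared. Backcross it and see whether resistance follows the marker.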